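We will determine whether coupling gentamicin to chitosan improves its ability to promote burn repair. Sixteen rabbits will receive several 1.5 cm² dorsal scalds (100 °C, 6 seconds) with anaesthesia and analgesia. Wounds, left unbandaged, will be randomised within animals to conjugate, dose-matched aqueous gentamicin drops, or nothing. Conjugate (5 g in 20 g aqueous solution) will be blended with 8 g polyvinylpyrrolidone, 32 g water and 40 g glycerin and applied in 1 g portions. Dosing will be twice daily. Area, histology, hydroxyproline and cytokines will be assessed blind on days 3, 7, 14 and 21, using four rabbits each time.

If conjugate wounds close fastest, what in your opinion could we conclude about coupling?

The obvious reading is that coupling makes gentamicin better at promoting repair. The antibiotic dose is matched, randomisation within rabbits controls for differences between animals, and assessment is blind.

However, the conjugate wounds also receive a base of roughly 40% glycerin and 8% polyvinylpyrrolidone, which neither comparison group gets. For that to matter, the base would have to affect healing appreciably by itself, and here it easily could. One gram over 1.5 cm² is enough for a layer roughly 6 mm deep. Even if much runs off, twice-daily dosing keeps those wounds coated with a humectant and a film-forming polymer, while the other unbandaged wounds dry and scab. Moist wounds generally re-epithelialise faster, so the base could produce the very advantage expected from coupling. Histology, hydroxyproline and cytokines cannot separate the explanations, because they also respond to wound conditions. Chitosan, too, is present only in the conjugate arm and may aid repair without being attached to anything.

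The decisive comparison is the conjugate against an uncoupled mixture of chitosan and gentamicin, at matched doses in the same base. Adding base alone and gentamicin in base would show what the other components contribute.

As designed, faster closure would show only that the whole conjugate gel outperforms gentamicin drops or no treatment. It would not establish any benefit from coupling, so the treatment arms should be revised before any rabbits are used.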